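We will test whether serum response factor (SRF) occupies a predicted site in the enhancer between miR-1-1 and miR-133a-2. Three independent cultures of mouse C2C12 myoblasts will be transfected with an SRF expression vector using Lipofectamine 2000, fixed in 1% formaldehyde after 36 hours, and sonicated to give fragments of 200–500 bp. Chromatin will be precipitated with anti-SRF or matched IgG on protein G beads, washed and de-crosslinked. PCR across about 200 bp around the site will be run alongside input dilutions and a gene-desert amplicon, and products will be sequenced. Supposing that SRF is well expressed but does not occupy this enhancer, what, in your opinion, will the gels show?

Even without SRF at the site, some enhancer DNA will reach your PCR, because chromatin sticks to beads and antibodies. Could that look like binding? It would have to favour both anti-SRF over IgG and the enhancer over the gene desert, by several-fold, to be convincing on a gel. Ordinary carryover is broadly similar across those samples, so your controls should expose it. Cross-reaction or the stickiness of open chromatin could be more selective, but nothing here suggests an effect that large from a reasonably specific antibody.

Excess cycling could also turn trace carryover into strong bands. Your input dilutions will show whether the reaction still responds to template amount, so this should be easy to recognise.

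I expect clear input bands of about 200 bp that weaken with dilution, and absent or similarly faint enhancer bands in the anti-SRF and IgG lanes across all three cultures. The gene desert should behave likewise, with comparable recovery relative to its own input. Any faint enhancer band should sequence correctly, which confirms its identity but says nothing about occupancy. A known SRF target, such as the Fos promoter, would strengthen this negative result by showing that the precipitation worked.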